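It is easy to misread correlated genes in normalized RNA sequencing as co-regulated. Scaling each sample by a single number presumes that every gene keeps pace with total reads. Two genes that both lag behind acquire a shared trend, which inflates their correlation.

A better score can mislead in reporter competition assays too. Supplying more of the polymerase that two reporters share can depress the weaker one's output while its normalized value improves, since its benchmark, measured without the competitor, also sinks. In each case, the adjustment supplies the apparent finding.

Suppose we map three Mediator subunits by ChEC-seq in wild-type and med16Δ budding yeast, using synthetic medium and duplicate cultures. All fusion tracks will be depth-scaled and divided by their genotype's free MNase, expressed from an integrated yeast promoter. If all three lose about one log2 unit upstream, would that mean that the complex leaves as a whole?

All three results rest on one adjustment, and a misbehaving reference stamps its pattern on everything divided by it. The subunits resemble the correlated genes, while free MNase resembles the shifting benchmark, although here the danger is a rise. The deletion can alter control expression and cleavage despite depth scaling. A twofold rise in its signal would produce all three losses without any subunit leaving.

1. Compare fusion and free-MNase abundance by western blot, and overlay scaled control tracks.
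2. If either differs, divide each gene's upstream 500 bp by the 500 bp centered on its open, unbound transcription end site in the same library.
3. Compare log2 ratios between genotypes over predefined gene sets.
4. Score free MNase separately. It should remain low and similar, and a fusion shift no larger than the control's should not be attributed to binding.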